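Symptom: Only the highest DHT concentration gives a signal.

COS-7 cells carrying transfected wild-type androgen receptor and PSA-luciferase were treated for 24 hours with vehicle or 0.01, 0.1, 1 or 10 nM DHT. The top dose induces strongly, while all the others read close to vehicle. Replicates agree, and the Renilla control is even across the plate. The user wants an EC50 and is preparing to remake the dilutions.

Calling this a dilution failure could discard a valid result. The natural PSA promoter can need much more DHT than receptor affinity implies, with nearly all its response appearing above 1 nM.

Diagnosis: Apply the same dilutions to PSA and to a reporter containing two hormone response elements plus a TATA box. If that reporter responds well at 1 nM and PSA responds at 10 nM, the promoter is the likely explanation. If neither responds at 1 nM, examine the dilutions and receptor expression. Do run this check, since experience with these reporters varies among laboratories.

Remedy: Add 2, 3 and 5 nM to resolve the climb, plus 30 and 100 nM to look for the top. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n) against concentration c, allowing the slope n to float. Report an EC50 only after capturing both the rise and the plateau. For work at 1 nM or below, switch to the two-element construct, expecting only slight induction at 0.1 nM.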